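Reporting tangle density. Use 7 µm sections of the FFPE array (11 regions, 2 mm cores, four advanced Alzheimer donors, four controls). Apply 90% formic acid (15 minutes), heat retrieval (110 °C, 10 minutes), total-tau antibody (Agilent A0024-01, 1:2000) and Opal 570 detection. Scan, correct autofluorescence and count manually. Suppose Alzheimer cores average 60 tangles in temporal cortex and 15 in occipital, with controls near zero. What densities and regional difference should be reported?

My first question is whether a total-tau antibody can show the tangles that routine phospho-tau staining would. That method was established on fixed Alzheimer cortex and relies on densely aggregated tau, accessible epitopes and contrast against normal tau. These cores should offer all three. The polyclonal antibody binds tau's C-terminal portion regardless of phosphorylation, formic acid and heat expose aggregated tau, and normal tau gives a diffuse signal that a manual counter can distinguish from tangles.

Could missed tangles make occipital cortex look falsely spared? I might lose some faint pretangles, but erasing this difference would require missing three quarters of occipital tangles while detecting essentially all temporal ones. That is implausible in advanced disease with both regions stained on one array, and a heavier temporal burden fits the usual progression.

Each 2 mm core covers 3.14 mm², so, assuming intact grey matter cores, I would report about 19.1 tangles/mm² in temporal cortex and 4.8 tangles/mm² in occipital cortex, in 7 µm sections, with controls near zero. Temporal density is fourfold higher in these donors, a difference of about 14.3 tangles/mm².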